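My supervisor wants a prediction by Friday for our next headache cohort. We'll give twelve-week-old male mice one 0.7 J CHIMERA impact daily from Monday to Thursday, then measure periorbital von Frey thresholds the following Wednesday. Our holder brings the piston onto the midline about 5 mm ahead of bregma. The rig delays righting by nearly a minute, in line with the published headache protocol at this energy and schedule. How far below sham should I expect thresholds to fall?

I expect them to stay near sham, because of where our holder puts the hit. The clear drop with this schedule belongs to impacts over bregma, and I shouldn't carry it 5 mm forward. Landing nearer the tested skin doesn't mean more sensitization. Nor does our righting delay help, since mice lose consciousness for about as long at either location.

I'll recommend resetting the holder against external landmarks and inking the tip to show that it meets the scalp over bregma. Energy stays at 0.7 J. Before committing the cohort, we should run shams alongside the old and new positions, fit threshold = sham mean + site effect, and put a confidence interval on old versus new. Bregma gives us a positive control and a basis for sample size. I'd add grimace on day five and trigeminal Egr1 on day seven, because brain glial expression could rise at both positions.

On Friday I should also say that this prediction rests on little evidence. Forward hits might still cause a small shift, a change on another day or spontaneous pain.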